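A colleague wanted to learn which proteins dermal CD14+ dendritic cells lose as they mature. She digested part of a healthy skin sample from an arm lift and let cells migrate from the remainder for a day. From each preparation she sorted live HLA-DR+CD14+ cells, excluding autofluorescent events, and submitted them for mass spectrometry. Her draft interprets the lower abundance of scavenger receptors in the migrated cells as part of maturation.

Sorting on CD14 is customary, but here it compares a mixture with one of its parts. Her digest included non-autofluorescent CD1c− macrophages, which stay in the dermis, whereas the emigrants were essentially CD1c+ dendritic cells. Macrophage proteins would seem to decline even if no cell changed. She should repeat the experiment with CD14+CD1c+ cells from both sources, including dim positives identified with separate fluorescence-minus-one controls. Because laboratories disagree about this split, she should also digest the remaining tissue and confirm that CD1c− cells persist there while few reach the medium.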